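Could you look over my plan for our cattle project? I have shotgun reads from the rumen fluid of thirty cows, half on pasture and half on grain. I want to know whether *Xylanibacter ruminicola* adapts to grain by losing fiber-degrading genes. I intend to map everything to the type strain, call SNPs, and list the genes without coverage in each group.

Assemble your own genomes and establish their species before choosing a reference. The rumen holds many unnamed relatives whose reads can map to your type strain, so a change of species could resemble adaptation. In dental calculus, *Candidatus* Tannerella abscondita similarly passes for *T. forsythia* without certain virulence genes.

1. Assemble and bin each cow's reads separately. Keep genomes at least 50% complete with under 10% contamination, preferring 90% and 5%.
2. Add isolate and metagenome-assembled genomes from the whole genus, including unnamed ones.
3. Cluster with dRep at 95% average nucleotide identity, and check that the clusters form clades in marker gene trees. Everything else depends on this separation.
4. Map competitively against one representative per cluster, flag mixtures, and make a SNP alignment for each species.
5. Annotate uniformly and compare gene frequencies between diets within species. Confirm absences with reads, because assembly can miss genes.

How often this confusion affects your genus is unknown, so check whether the two diets yield different clusters.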